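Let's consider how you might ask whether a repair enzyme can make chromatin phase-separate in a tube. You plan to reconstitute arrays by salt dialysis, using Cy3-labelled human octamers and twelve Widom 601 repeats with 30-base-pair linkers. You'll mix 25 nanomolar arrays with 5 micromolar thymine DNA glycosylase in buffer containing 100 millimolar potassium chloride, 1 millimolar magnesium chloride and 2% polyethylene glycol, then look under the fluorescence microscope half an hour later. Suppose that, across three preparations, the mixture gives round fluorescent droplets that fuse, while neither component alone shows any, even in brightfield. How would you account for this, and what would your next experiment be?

We would conclude that thymine DNA glycosylase (TDG) and chromatin together phase-separate into liquid-like droplets under these conditions, most likely because TDG forms many weak bridges between arrays. Our next experiment would be a two-colour titration, adding a little labelled TDG and varying protein and salt concentrations to see whether it enters the droplets and where they begin to form.

The Cy3 fluorescence places the labelled chromatin in the dense phase. Roundness suggests surface tension, and fusion shows that the material can flow, which solid aggregates would not do. The components also suit a bridging mechanism. Each array offers twelve nucleosomes and their linkers, while TDG has a DNA-binding catalytic core flanked by disordered tails, including a basic amino-terminal region. Our 25 nanomolar arrays supply 300 nanomolar nucleosomes, so there are about seventeen TDG molecules per nucleosome, ample to build a network of contacts that continually break and re-form.

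We might wonder whether the buffer is responsible, since salt, magnesium and polyethylene glycol can all encourage chromatin to condense. If it were sufficient, however, arrays alone would form droplets in it, and they do not. The brightfield check likewise shows that unlabelled TDG is not making visible droplets of its own for the arrays to enter. The buffer may lower the threshold, but in all three preparations it takes both partners to cross it.

For the titration, we would hold arrays at 25 nanomolar and vary TDG from zero to about 10 micromolar at several potassium chloride concentrations, keeping single-component controls at each. We expect both labels to concentrate in the same droplets above a threshold TDG concentration. If the bridges are mainly electrostatic, higher salt should weaken TDG's effect. Photobleaching those droplets would then tell us how readily each partner moves within the phase they form together.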